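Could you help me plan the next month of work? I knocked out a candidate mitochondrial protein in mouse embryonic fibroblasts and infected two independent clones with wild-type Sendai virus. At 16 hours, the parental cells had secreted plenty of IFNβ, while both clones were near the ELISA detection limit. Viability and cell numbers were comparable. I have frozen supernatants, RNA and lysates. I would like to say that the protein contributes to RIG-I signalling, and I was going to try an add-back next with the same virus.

Wild-type Sendai can induce strong, equal interferon in control and knockout fibroblasts even when the missing protein makes a partial contribution to RIG-I signalling. An unchanged result therefore calls for antagonist-deficient strains, unrelated stimuli and separate measurements of NF-κB, IRF7 and IRF3. Your clones, however, have lost nearly all their IFNβ. This virus has already exposed the defect, as it readily does for core components such as MAVS, so go ahead with your add-back.

1. Restore the protein in both clones at close to its normal level, and confirm expression by immunoblot. Prepare knockout and parental cells carrying empty vector alongside them.

2. Infect all the lines with the same stock at the same dose, include mock infections, and measure IFNβ at 16 hours. Repeat on separate days. This is the decisive experiment, because recovery ties the defect to the missing protein and argues against an off-target edit or a clonal peculiarity.

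3. Measure viral RNA in your frozen samples, and include an early sample in the repeat. Cells that the virus cannot enter would also make little interferon.

4. Use the stored RNA to measure IFNβ transcripts, which will distinguish failed induction from failed production or secretion. Check IRF3 activation in the lysates and IL-6 in the supernatants. Losing both would suggest a defect at a step shared by the IRF3 and NF-κB branches. Blot for RIG-I and MAVS in case their abundance has fallen.

5. Compare viral load at later times to see whether the knockout also controls infection less well.

If the clones are infected normally and the add-back restores induction, report that the protein is needed for a normal interferon response to Sendai in these fibroblasts, which supports a role in the RIG-I pathway. You do not need additional strains to trust that loss.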